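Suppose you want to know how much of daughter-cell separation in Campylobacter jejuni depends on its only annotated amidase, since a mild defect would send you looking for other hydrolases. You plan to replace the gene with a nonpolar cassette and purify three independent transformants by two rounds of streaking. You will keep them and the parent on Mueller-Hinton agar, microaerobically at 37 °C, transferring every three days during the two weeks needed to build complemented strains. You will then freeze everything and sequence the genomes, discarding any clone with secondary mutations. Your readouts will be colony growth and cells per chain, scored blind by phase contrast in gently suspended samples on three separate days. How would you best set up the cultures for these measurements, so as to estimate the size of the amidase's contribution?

A mild defect is the result that would send me after other hydrolases, so I most need to know what could make a severe defect look mild. Rough handling could break chains, but the samples are gently suspended, and blind scoring keeps my expectations out of the counts. Effects on downstream genes would more likely exaggerate the defect, and the nonpolar cassette and complementation cover those.

The two weeks on plates are harder to dismiss. If losing the amidase leaves cells chained and growing poorly, it also gives an advantage to any cell that separates by another route. Four or five transfers, after two rounds of purification, allow many generations for such cells to take over. Shorter chains also yield more colony-forming units per cell, so restreaking may itself favour them. All three transformants face the same pressure, and their agreement would not reassure me.

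Does sequencing protect me? It should catch an ordinary suppressor that has swept through a clone, although I might then have to discard all three. But C. jejuni switches genes rapidly through homopolymer tracts, where shifting proportions are easily overlooked in a consensus sequence. A physiological adjustment in wall synthesis or in another hydrolase's activity would leave no sequence change at all. Complementation would not expose either, since restoring the amidase could cure whatever defect remained. I could therefore count short chains in an apparently clean mutant and assign a minor role to an enzyme that normally does most of the work.

I cannot tell whether such recovery will occur, but the opportunity is ample, and nothing about building complements requires the measured cultures to keep growing. I will freeze each transformant and the parent as soon as purification ends, sequence those stocks, and measure cultures revived with minimal, matched outgrowth, treating the complements likewise. As one check, I will score the two-week lineages alongside them to see whether chains shorten with passage. My estimate will come from the earliest cultures, recognizing that even they may understate the amidase's contribution.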